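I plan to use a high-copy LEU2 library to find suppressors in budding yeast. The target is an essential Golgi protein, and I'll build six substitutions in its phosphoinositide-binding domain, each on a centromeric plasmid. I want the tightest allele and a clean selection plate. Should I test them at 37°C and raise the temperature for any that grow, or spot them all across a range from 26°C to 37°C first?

Your first scheme treats growth as a sign that the stress was too gentle. But organisms answer stress with protective changes, so turning it up can sometimes relieve the very defect you hope to worsen.

Heat alters membrane lipids, and your substitutions weaken a grip on those lipids. An allele that is helped by the change could look too mild at 37°C, and you would either drop it or chase it upward, away from its useful range. Whether Golgi proteins ever behave this way is unknown.

It does happen with full-length Boi1, another lipid-binding protein. Some of its mutants fail at 35°C yet grow at 37°C, perhaps because PI(4,5)P2 rises and assists the faulty domain. So take your second route. Spot serial dilutions beside the parent at 26°C, 33°C, 35°C and 37°C, measuring the shelf temperatures, and read them after two days. Select at whichever temperature stops the mutant while sparing the parent. Include an empty-vector plate, because if your allele does recover higher up, an incubator drifting warm could imitate suppression.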